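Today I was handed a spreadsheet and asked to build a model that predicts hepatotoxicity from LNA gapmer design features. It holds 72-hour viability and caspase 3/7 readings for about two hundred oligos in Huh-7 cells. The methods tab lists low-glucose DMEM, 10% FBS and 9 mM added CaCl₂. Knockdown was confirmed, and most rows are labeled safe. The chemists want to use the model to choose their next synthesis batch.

Low-glucose DMEM still contains about 5.5 mM glucose, and that makes me doubt the safe labels. Huh-7 cells can use it to ride out mitochondrial injury, which seems to be part of how gapmers damage liver. Knockdown tells me only that the oligos got in. A model trained now would learn any false negatives and pass them to the chemists.

I need better labels first. I will request a rerun in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, so that the cells must respire, alongside a glucose arm. Doses should reach 2–3 µM, and a pilot covering days two through five will fix the readout time.

I will divide each background-corrected reading by its oligo-free counterpart in the same medium. Provided untreated cells stay healthy and toxic and tolerated controls separate, dose-dependent death or caspase activation in galactose earns a toxic label.

The predictive accuracy of this assay is unestablished, so I will start with our oligos that have mouse data before relabeling the rest.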